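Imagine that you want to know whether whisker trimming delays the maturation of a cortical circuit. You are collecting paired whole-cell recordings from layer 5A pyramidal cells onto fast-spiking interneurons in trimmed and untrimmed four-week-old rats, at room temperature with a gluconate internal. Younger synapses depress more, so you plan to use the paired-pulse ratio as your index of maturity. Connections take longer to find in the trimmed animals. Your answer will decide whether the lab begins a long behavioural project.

Before you compare those groups, ask how long each pyramidal cell has been open. Dialysing it appears to raise release probability, even with no chelator added. The first EPSP nearly doubles over 20–30 minutes, failures decline and the ratio falls. If you hold pyramidal cells through longer searches in trimmed animals, their synapses could look immature for that reason alone.

First, write down each cell's break-in time separately.

Second, record for about 50 minutes without drugs, giving 10 Hz spike pairs every 7–10 seconds. Do this for every group, age and connection you use. You cannot borrow the answer from a neighbour, because the same connection in layer 2/3 stays stable.

Third, average amplitudes in five-sweep bins and normalise to the final ten minutes to find the plateau. Within each pair, compare early and late failure fractions and the ratio, calculated as mean EPSP2 over mean EPSP1. If both fall as the response grows, suspect increased release. Look especially at initially unreliable pairs, which have failures to lose.

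Fourth, find out which cell is responsible. This matters most, because postsynaptic changes can mimic those signs. Hold an interneuron for at least 45 minutes, then patch a fresh connected pyramidal cell. In other experiments, keep the pyramidal cell and change the interneuron. Which replacement restarts the growth? Expect the pyramidal cell, in which case postsynaptic spermine is unlikely to help. Do check, because the evidence is slim. Loss of a mobile calcium buffer is plausible, but the factor remains unidentified.

Fifth, start your clock at that cell's break-in. For plateau measurements, allow 30 minutes, collect 50–100 sweeps and confirm that they are flat. Reject recordings whose access resistance changes by more than 15%.

Finally, compare the groups at matched dialysis times, reporting early and plateau values separately. Early values are probably nearer the intact synapse. See whether the difference holds in both windows before you commit to the behavioural project.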